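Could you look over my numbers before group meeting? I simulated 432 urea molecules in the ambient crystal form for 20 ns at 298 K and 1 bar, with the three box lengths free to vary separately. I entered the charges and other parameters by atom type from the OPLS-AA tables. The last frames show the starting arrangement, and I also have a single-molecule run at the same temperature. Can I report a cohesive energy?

These energies come from averaging interactions over whatever structure the model adopts. They can mislead when LigParGen supplies urea's parameters, since its much stronger charges appear to produce an amorphous solid with a believable energy. Your charges came from the tables and your lattice is intact, so that concern does not apply. Go ahead. Discard equilibration, average each run's potential energy, and calculate E(crystal)/432 − E(single molecule). Report the result with a block-averaged uncertainty, and compare its magnitude with the measured sublimation enthalpy.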